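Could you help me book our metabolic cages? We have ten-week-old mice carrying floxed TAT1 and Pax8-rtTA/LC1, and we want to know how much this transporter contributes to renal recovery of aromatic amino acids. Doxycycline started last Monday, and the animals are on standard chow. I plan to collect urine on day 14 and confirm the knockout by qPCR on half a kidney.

Book days 35–36 instead. Tubule cells can keep a stable transporter for weeks after its mRNA disappears, so on day 14 most cortical TAT1 could still be working. Finish doxycycline on day 10 and boost on days 28–30. By day 28, split each genotype between isocaloric 18% and 40% casein diets, because spare capacity can hide a leak on chow. Immunoblot cortical membranes separately from medulla, looking for about 90% protein loss against littermates. This timing rests on limited experience with another transporter, so let that blot confirm it.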